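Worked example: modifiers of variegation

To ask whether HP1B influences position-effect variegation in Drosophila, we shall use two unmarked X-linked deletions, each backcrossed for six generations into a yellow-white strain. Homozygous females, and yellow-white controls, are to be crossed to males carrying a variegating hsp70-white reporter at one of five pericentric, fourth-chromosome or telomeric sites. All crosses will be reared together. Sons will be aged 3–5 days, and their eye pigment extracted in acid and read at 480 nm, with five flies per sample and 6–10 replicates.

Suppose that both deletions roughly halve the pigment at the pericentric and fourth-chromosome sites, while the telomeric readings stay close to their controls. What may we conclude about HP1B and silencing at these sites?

We may conclude that loss of HP1B enhances variegation at the pericentric and fourth-chromosome sites. HP1B therefore normally opposes silencing there, directly or indirectly, and has no detectable effect at the telomeric site or sites tested.

The sons inherit their only X from their mothers, so those from deletion mothers lack HP1B. Their pigment depends on expression of hsp70-white, and less pigment means more silencing. Agreement between two backcrossed deletions makes an unrelated background mutation an unlikely cause, and rearing the crosses together and matching ages controls the main environmental influences.

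Could the deletions merely affect pigment production, eye size or the hsp70-white reporter itself? Any such effect should follow the reporter wherever it is inserted. The telomeric flies carry the same reporter, use the same pigment pathway and go through the same extraction, so their readings should also have fallen by about half. They did not. The effect depends on chromosomal position, which is what we expect of a change in chromatin silencing. The pattern also makes biological sense, since pericentric and fourth-chromosome silencing share a dependence on HP1a and H3K9 methylation, while silencing in subtelomeric repeats relies largely on different factors.

The HP1B deletions thus behave as enhancers of variegation at these sites, the opposite of mutations in HP1a, which suppress it.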